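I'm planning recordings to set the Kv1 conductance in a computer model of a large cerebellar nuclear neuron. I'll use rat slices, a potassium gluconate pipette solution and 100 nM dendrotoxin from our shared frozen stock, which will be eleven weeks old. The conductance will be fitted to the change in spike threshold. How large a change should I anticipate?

Your fit assumes that a solution made up well in advance still does what it did on the first day. Cold doesn't always stop molecules from changing, and any unnoticed loss gets absorbed into the quantity being estimated.

Protein binding assays have this weakness. A truncated protein can break down over hours in chilled cell extract, possibly through the protein-degrading proteasome, and so be scored as a weak binder when there is simply less of it.

In your experiment, incomplete block would be scored as a small conductance. The model would get too little Kv1 current, perhaps none, and its other parameters might be distorted to compensate.

With active toxin, anticipate a fall of about 1.5 to 4 mV. Yours could give less, because dendrotoxin may lose potency within weeks even when prepared and frozen as directed. Neither the cause nor the rate is known, so you can't correct for age mathematically. Use stock within the precautionary limit of about four weeks, and don't fit a null from the older batch unless it passes a positive control, such as increasing spontaneous inhibitory currents in Purkinje cells. For the threshold recordings, block fast synapses and return each cell to its control interspike voltage, since depolarization inactivates sodium channels and can mask the fall.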